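## Zona removal and SPY dye brightness in mouse zygotes

Live mouse zygotes reportedly label much more strongly with a mix of SPY555-DNA and SPY620-Actin when the zona pellucida is first removed with acid Tyrode's solution than when it is left intact. Leaving the zona on saves handling and acid exposure, but could cost you signal even with these small dyes.

The size of the gain is uncertain, as is whether both dyes benefit. The cause is unproven: losing the zona could matter, or the acid could change how the zygote takes up or expels dye.

## Staining zona-free zygotes

When signal matters, try removal first. This recipe gives labeling usable for following the first mitosis by light-sheet microscopy, though it is not known to be better than more dye or longer staining.

1. Before adding dye, remove the zona with a brief exposure to acid Tyrode's solution (Sigma-Aldrich T1788), then rinse promptly in KSOM medium.
2. Stain in 500 µl of KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000 for 1.5 hours at 37°C in 5% CO2. Leaving off the oil overlay during this step reportedly makes labeling more consistent.
3. Wash into KSOM with each dye at 1:1,500, and image under mineral oil.

Choose imaging exposures on zygotes prepared like your experimental ones, since settings from intact zygotes could saturate on zona-free ones. Set any shared exposure on the brighter group.

Two-cell embryos briefly stripped with Tyrode's and aggregated in pairs usually form blastocysts, but removal is not proven harmless to zygotes. Compare mitotic timing and cleavage with unstained controls, both intact and zona-free, to distinguish effects of removal from those of dye or light.

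## Later embryos and other samples

The reported gain concerns mouse zygotes and this dye mix. Embryos collected two days after fertilization can be stained for 1 hour and followed through the fifth cleavage, apparently without removal. For other stages, species, dyes or removal methods, check both brightness and development before relying on removal.

## Deciding whether to keep the zona

Split sibling zygotes into intact and Tyrode's-stripped groups of about 10. Stain them in parallel and image at the same cell-cycle stage with identical, unsaturated settings. Compare background-subtracted intensity in each channel, and follow first cleavage.

If stripped zygotes are clearly brighter and divide as well as intact ones, and you need the extra signal, adopt removal and set exposures on them. Otherwise, keep the zona.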